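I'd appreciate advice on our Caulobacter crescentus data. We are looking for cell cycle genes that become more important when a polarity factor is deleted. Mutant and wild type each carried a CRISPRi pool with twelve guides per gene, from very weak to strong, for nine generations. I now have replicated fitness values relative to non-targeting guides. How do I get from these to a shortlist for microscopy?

Most people would begin by ranking the area between each gene's two fitness curves. Do that, but expect it to miss some genes for which slight repression already cripples wild type. Added sensitivity there is visible only with the faintest guides, because the rest saturate in both strains.

Fit sigmoids against predicted strength, leaving the starting height unconstrained. Then, for every gene, also subtract wild-type fitted fitness at strength zero from the mutant's. Make one hit list per score, using 95% intervals that include replicate variation, and shortlist everything appearing on either list. Negative differences mark the increased dependence you want.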